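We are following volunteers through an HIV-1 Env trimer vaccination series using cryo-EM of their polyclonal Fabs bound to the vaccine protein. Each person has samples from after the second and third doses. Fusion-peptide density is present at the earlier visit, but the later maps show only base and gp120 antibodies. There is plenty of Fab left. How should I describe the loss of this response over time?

Establish that it was lost first. The vaccine trimer can miss gp41 antibodies, perhaps when other responses become dominant. Choose a related, stable, native-like trimer the volunteers never received, with the fusion peptide conserved. Map every sample on both trimers separately, using equal conditions and similar particle counts. Compare visits on each probe and on the union of their epitopes. Late density on either means the response persisted. Evidence for this approach is limited, so check remaining blanks by competition binding and report them as "not detected with these probes."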